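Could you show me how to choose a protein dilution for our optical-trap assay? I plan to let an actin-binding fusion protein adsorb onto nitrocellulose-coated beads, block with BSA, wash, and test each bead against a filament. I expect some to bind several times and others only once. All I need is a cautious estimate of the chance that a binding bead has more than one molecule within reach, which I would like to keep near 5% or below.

When molecules land on beads independently, the fraction of beads that bind tells you the mean number within reach, through Poisson statistics.

Lone events are a concern when binding is taken as proof of covalent anchoring, because blocked, protein-coated beads exposed to an actin-binding fusion can bind once without any coupling ligand. You are attaching by adsorption on purpose, so there is no covalent population to distinguish. Including a stray binder only raises your estimated risk of multiple molecules, which suits a cautious estimate.

1. Make a dilution series, including beads without fusion protein to check the blocked surface.

2. Test 50 to 100 beads per dilution for the same generous time.

3. Calculate f, the fraction giving any event, and the mean occupancy, m = −ln(1 − f).

4. Calculate the chance that a binder has several molecules as 1 − m(1 − f)/f. At f = 0.1, this is about 5%.

Count every binder, and choose a dilution at which no more than about one bead in ten binds.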